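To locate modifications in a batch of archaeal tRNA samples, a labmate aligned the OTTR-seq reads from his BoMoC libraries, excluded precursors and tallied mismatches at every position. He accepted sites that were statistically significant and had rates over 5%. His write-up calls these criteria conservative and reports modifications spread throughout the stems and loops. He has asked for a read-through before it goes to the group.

The word "conservative" does not hold for G and C. Their background commonly runs past 5%, and they dominate GC-rich tRNAs, so many of the reported sites may be unmodified. Significance offers little protection. Some positions are consistently noisier than others of the same base, and enough reads will detect that difference. More replicates would simply repeat it.

The essential revision is to demand over 10% misincorporation at G and C while retaining over 5% at A and U. Each accepted site should also have Benjamini–Hochberg adjusted p < 0.05. He can obtain p from BetaCDF(t; k + 1, n − k + 1), using mismatches k, coverage n and that base's 75th-percentile rate t. Significant sites that miss the rate requirement should move to a moderate-confidence supplement, as some will be real but faint.

He should then remove recurring shadow signals near strong modifications and in short repeats, and confirm that known sites such as m¹G37 remain. The cutoffs come from experience with one protocol, so the write-up should show log-scale rates for each base, with known modifications marked, to check that they suit these samples.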